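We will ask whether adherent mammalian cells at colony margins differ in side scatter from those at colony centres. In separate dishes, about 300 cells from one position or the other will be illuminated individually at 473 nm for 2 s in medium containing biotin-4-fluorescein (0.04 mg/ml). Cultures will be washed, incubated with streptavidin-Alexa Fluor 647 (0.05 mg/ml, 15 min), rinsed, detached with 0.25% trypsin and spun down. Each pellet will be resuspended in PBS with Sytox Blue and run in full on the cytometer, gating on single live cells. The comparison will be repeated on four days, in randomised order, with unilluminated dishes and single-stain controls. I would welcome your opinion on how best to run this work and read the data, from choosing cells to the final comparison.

The design depends on recognising the chosen cells after detachment, so it is natural to ask whether trypsin will strip the tag. For that to matter, it would have to remove nearly all of it. Photobleaching attaches biotin indiscriminately to many surface molecules, only some of which will be released by a few minutes of digestion, and folded streptavidin is quite resistant to proteases. Alexa Fluor 647 is also bright and is read where cellular autofluorescence is low. Some dimming is likely, but the cells should remain identifiable, and both groups receive the same treatment. Ordinary trypsinisation, timed consistently and then quenched, is suitable.

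Define the positions beforehand, for example as the outermost row and at least three cell diameters inside it. Sample many colonies of similar size in dishes of matched age and density, and aim at the middle of each cell. Keep the interval from labelling to acquisition constant, and hold the suspensions on ice.

Set compensation with the single stains. Exclude debris with a generous scatter gate, select singlets by pulse shape, and remove Sytox Blue-positive events. Set the Alexa Fluor 647 gate using unilluminated dishes that received both reagents, placing it so that a whole control dish gives very few positives. Expect to recover fewer than 300 cells through routine handling losses, but even a hundred will give a useful median. Keep detector settings fixed and record the yield from each dish.

Calculate the median side scatter of tagged cells in each dish, then the margin-to-centre ratio for each day. Analyse the four log ratios, with the day as the replicate, and report each alongside the mean and confidence interval.

The experiment is sound as planned. A consistent shift would show that margin and centre cells differ in side scatter, while a narrow interval around a ratio of one would indicate little difference.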